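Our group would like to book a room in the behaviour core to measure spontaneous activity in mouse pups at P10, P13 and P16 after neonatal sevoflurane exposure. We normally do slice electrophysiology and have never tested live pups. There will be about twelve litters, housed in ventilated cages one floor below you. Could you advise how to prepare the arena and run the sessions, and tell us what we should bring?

I'd use a five-minute, video-recorded open field test at each age, with temperature as your main concern, because a chilled pup can look much like a sedated one.

1. Before booking, confirm that your animal protocol covers the testing and room, and that the facility allows litters to return downstairs. Send us the expected birth dates and allow about 90 minutes per litter per age, including settling time.
2. Use an opaque arena about 25 by 25 cm, with 20 cm walls and a matt, non-slip floor that contrasts with the pups. Start without bedding, and use an overhead camera with even light of about 20 to 30 lux.
3. Warm the floor evenly to about 30°C, measured at the surface, and keep it the same at all ages.
4. Bring litters up with their dams in covered home cages and let them settle for 30 minutes. Ventilated cages exchange little air off the rack, so use suitable filter tops.
5. Take one pup at a time from the nest, place it in the centre and record. Afterwards, weigh it, note whether its eyes are open and return it. Clean with 70% ethanol and let the floor dry fully.
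6. Test at the same time of day, blind to treatment, with groups interleaved. Measure distance and time moving, and score pivoting at P10, when pups travel little. Expect much more activity by P16, once their eyes have opened.

Please bring coded pup lists, scales, gloves, an infrared thermometer, a small holding box with a heat pad, and a drive for videos. Check camera and tracking availability with us when you book. Identify pups beforehand by paw tattoo, since the dam grooms off marker ink.

If exposures haven't started, put sevoflurane and equally separated control pups in every litter, balanced by sex, and include litter and pup in the analysis. Finally, book a practice session with a spare litter. If warm, untreated pups barely move at P13, the unfamiliar floor may be making them freeze, which could hide a treatment effect. Try a thin, even layer of 30 cc of their own soiled bedding per 100 cc of clean corncob, renewed for each pup. It may not help in an open field, so check movement and tracking before adopting it for all groups.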